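If intestinal cells look unharmed by the top dose of a plant extract, you might hastily declare every lower dose safe. Yet an ethanol extract diluted into medium can make their membranes leak at low doses while appearing harmless at high ones, possibly because the damaging constituents drop out of solution.

Now take a binding assay. A soap-like compound pushes a fluorescent probe off bacterial surface lipids, and the signal rises. Add more compound and the signal can fall, probably because mixed clusters trap and dim the probe. In both cases, a material inclined to gather with itself seems weaker when we supply more.

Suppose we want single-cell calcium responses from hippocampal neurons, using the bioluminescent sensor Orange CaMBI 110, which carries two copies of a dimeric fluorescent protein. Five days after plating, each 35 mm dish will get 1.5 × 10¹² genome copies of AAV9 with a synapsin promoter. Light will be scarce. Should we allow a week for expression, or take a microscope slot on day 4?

Where is the dose series here? It is the calendar. Each day adds more of a protein whose parts can pair with their neighbours, so waiting a week resembles testing only the top concentration. We should suspect that the extra sensor could buy us less signal, and make responsive neurons look silent.

The analogy can't give us the day or the mechanism. You have to know that overexpressed Orange CaMBI 110 collects into spots called puncta, possibly by cross-linking. Those cells still fluoresce, but give little bioluminescence and don't respond. At this virus dose, limited evidence puts extensive aggregation at day 5.

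So take day 4. You can't dilute a protein inside a neuron as you would an extract, so stagger your transductions to provide backup sessions. Inspect fluorescence at high magnification daily from day 3, and record when it is diffuse and a sister dish's bioluminescence rises with 30 mM potassium. Exclude punctate cells before looking at responses, and report the fraction excluded.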